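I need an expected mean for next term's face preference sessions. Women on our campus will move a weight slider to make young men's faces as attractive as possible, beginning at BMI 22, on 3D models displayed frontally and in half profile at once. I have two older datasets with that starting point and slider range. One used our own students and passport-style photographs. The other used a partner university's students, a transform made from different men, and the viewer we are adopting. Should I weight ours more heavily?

Use the partner's mean, because their presentation matches yours. Swapping similar rater groups or the men behind a transform usually shifts settings very little. Two-view 3D faces, however, get set roughly 1.4 BMI units heavier than frontal photographs. Blending in your local data would predict a slimming preference that probably won't appear.

As a cross-check, add 1.4 to your photograph mean and compare it with theirs. Evidence for that figure is narrow, so include a photograph block next term, randomize block order, and average each woman's difference between formats.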